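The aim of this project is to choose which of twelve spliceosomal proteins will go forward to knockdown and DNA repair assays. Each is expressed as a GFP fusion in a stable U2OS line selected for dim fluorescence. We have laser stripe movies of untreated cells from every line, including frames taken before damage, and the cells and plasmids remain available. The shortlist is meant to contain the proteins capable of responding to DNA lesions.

The customary analysis ranks proteins by peak stripe intensity and drops the flat ones, but this confounds binding with availability. A factor largely committed to splicing may have too few spare molecules to form a stripe.

We will therefore reject no candidate on untreated movies alone. Each will be reimaged at matched damage after one hour of vehicle, DRB (50 μM) or spliceostatin A (100 nM), and separately at two- to fourfold higher expression, judged by brightness before irradiation.

From background-subtracted intensities we will compute R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Undamaged regions will define the noise band around one, and unfused GFP will be the negative control. Subunits will be scored individually for recruitment or exclusion, since inhibitors can also deepen exclusion, as with SF3A3.

Candidates revealed by both drugs and by extra expression will stay on the shortlist, and we will test for release by looking for faster photobleaching recovery in undamaged nuclei. Their status will be provisional, because this explanation derives from one protein in one cell type and induced stripes do not establish endogenous recruitment.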